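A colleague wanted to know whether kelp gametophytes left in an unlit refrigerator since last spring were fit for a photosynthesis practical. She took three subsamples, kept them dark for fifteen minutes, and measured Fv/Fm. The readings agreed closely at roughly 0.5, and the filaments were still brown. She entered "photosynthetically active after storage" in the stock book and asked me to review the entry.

Signing this off could label as active a stock that has no measurable electron flow. Fv/Fm reflects the potential of the photosystem II that still gives a signal, and never tests whether it can keep working under illumination. Brown pigment can also outlast transport, and close replicates show only that the reading is repeatable.

My review asks for a rapid light curve on each dark-adapted subsample. She should apply about nine increasing light levels for 20 seconds each, ending high enough to saturate fresh gametophytes. At each irradiance E, the fluorescence F and the pulse-induced maximum Fm′ give Y = (Fm′ − F)/Fm′, and relative electron transport is 0.5 × Y × E.

If transport is measurable, her entry stands. If there is no response, she should check the fluorometer with filtered medium and a growing culture, then record transport as undetectable. The stock might still be dormant, so it deserves a week or more in good growing conditions, with repeat curves, before anyone discards it. For now, the book should read, "Variable fluorescence present; activity not established."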